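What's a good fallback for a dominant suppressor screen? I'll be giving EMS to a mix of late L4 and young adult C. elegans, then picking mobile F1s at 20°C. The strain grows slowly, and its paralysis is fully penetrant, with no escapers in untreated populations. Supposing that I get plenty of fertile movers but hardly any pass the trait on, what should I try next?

Best answer: Most people would blame a leaky phenotype, but your strain has no escapers.

Look instead at where the damaged DNA does its replicating. In your plan, much of that happens inside the very offspring you select. Lesions can take several rounds of copying to turn into mutations, so some of an offspring's tissues may acquire a change that its germ cells never get.

Your dead-end movers would probably be mosaics of this sort, especially those from adult mothers. Scaling up would mostly buy you more of them.

Treat younger parents, ideally from the outset. For dominants picked in the F1, go for L2, with L1 or L3 also acceptable. Bleach, hatch overnight without food, and then feed. Since your strain is slow, don't trust wild-type timings: watch a pilot plate for the break in pumping at the first molt, and dose once pumping resumes. Split the parents among many plates, single several movers per positive plate, and keep one transmitting line from each. A true heterozygote should give about three-quarters mobile progeny.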